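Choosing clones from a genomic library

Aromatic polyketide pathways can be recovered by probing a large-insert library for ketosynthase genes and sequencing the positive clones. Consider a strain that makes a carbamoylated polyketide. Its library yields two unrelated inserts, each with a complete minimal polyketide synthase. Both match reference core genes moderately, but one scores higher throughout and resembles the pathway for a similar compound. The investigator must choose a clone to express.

Taking the top scorer could discard the real pathway. Core similarity chiefly traces descent, and the producer may rank lower at every gene without matching any similar compound's pathway. Search both inserts, and the genome if available, with characterized carbamoyltransferases using tblastn. If only the weaker candidate encodes this enzyme, provisionally credit it with the entire molecule, backbone included. Add the other insert only if a function is missing or experiments require it. Experience varies between laboratories, so verify the choice through ketosynthase disruption and complementation in the original strain.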